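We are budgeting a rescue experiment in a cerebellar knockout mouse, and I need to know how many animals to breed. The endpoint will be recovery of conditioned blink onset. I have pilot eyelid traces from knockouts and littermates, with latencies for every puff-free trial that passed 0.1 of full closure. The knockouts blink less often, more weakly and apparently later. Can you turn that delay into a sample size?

First establish how much delay there is to rescue. A 0.1 cutoff lets in small, randomly timed lid movements, which account for more detections in mice that learn poorly. They pull early onsets toward the middle of the search window and inflate the variance, distorting both inputs to your power calculation.

Plot amplitude against latency by genotype, using trials with stable baselines, and look for small events spread across the window. Then estimate the effect with:

`onset ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Use each trial's amplitude, without centering within mouse or genotype. The genotypes must overlap in amplitude for this to be reliable. Also refit with a cutoff above the small events, chosen blind to genotype, and keep the unadjusted estimate, since adjustment can conceal a linked change in size and timing.

If the delay persists among large blinks of similar size, simulate experiments from the adjusted model, using a cautious effect size, until you reach your target power. Halving the effect roughly quadruples the mice required. If the delay vanishes, consider response frequency or amplitude as the endpoint.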